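To identify an antibody's target, researchers often blot purified candidates one per lane. A nanobody that recognises histones H2A and H2B only as a pair leaves all those lanes blank, although loading the two together gives a band. In general, what a protein recognises may exist only when neighbouring pieces meet.

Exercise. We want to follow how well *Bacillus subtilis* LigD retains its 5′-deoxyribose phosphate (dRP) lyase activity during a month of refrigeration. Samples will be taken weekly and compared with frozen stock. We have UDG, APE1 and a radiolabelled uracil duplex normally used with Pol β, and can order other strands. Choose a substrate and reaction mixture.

Solution. Measuring a single activity invites a minimal target, but leaving out adjoining parts can remove contacts that recognition requires. In the cut duplex, the dRP is the lone histone, and its missing mate is the upstream end, one nucleotide away. Pol β manages regardless. LigD requires the gap to be filled, probably to bring the ends together, so without metal and nucleotide even fresh enzyme would seem spoiled.

Manganese plus 10 µM templated nucleotide restores release, but ties the result to the polymerase's survival. Instead, anneal two adjacent strands across the whole template, the downstream one bearing a 3′ label and an extra, unpaired, 5′-phosphorylated deoxyuridine. Treat with UDG alone, and assay each sample on this dangling dRP at about 60 nM enzyme for 30 minutes at 30°C.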